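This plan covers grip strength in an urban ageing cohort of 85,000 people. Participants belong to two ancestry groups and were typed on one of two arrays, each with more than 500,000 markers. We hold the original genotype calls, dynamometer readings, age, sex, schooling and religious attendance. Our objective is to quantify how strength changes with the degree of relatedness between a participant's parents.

**Exposure.** We will use F_ROH, the genomic proportion in homozygous runs exceeding 1.5 Mb, because these runs expose the rare recessives thought to cause inbreeding depression. Frequency-based F_UNI also counts coincidental homozygosity at common SNPs. This scales its slope by roughly var(F_ROH)/var(F_UNI), a serious loss in outbred cohorts that further recruitment cannot repair.

**Processing.** Within each ancestry and array, we will retain autosomal calls with minor allele frequency of at least 5%, excluding SNPs and participants above 3% missingness. Nothing will be imputed or pruned. We will run PLINK as follows and divide each person's summed kilobases by 3,000,000.

`--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`

**Model.** Strength will be regressed on F_ROH, age, sex and ten principal components. The slope times 0.0625 gives the effect for first cousins' children.

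**Verification.** Because other groups report mixed results, the analyst will add F_UNI (`--ibc`) to see whether F_ROH keeps most of the effect. Sensitivity analyses will examine linearity and adjust for religious attendance and schooling, although schooling may itself be affected.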